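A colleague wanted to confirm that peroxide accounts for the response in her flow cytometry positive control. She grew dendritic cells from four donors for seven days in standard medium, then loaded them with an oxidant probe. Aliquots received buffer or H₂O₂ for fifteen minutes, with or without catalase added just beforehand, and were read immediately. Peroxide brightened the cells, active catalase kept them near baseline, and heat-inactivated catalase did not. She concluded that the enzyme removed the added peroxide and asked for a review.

Her reading is sound. Catalase experiments need more care when cells differentiate with the enzyme for days. In that setting the intracellular oxidant signal can rise even as medium peroxide falls, apparently because the cells increase their own production, and a phenotype cannot simply be assigned to oxidant loss.

These cells grew in standard medium and met catalase only for the fifteen-minute assay. Every aliquot had the same history, with no prolonged scavenging to adapt to. The enzyme destroyed added peroxide before much could enter, and the ordinary analysis applies.

1. Gate live single cells identically in all tubes, and confirm that peroxide did not appreciably reduce viability. Damaged cells can retain probes differently.
2. Check that probe loading, time to acquisition and detector settings matched, and that the brightest samples stayed on scale.
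3. Take each tube's median fluorescence and subtract the appropriate unstained background.
4. For each donor, calculate the response as the peroxide value minus the matching buffer value. Do this separately with and without catalase.
5. Calculate percentage inhibition as 100 × (1 − response with catalase/response without catalase).
6. Compare the inactivated enzyme with peroxide alone. Its failure to protect supports the conclusion that catalytic activity was required.
7. Plot the paired values and summarize inhibition across the four donors, treating the donor as the unit of replication.

She can report that catalase prevented the acute probe response to added H₂O₂. The wording should stay with that claim, since the experiment identifies the stimulus without showing which species finally oxidized the dye. She needs no antioxidant rescue arms or differentiation time course to support it, and can continue using the positive control as planned.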